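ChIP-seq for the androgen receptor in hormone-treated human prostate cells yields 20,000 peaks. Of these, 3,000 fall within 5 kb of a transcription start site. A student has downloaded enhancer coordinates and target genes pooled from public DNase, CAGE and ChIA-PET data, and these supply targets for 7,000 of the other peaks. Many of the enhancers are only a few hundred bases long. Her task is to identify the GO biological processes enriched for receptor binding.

**1. How many peaks should enter the test, and with which genes?**

All 20,000 belong in it. The 3,000 promoter peaks take their nearest genes, the 7,000 linked peaks take all their supported targets, and the remaining 10,000 take the gene with the nearest start site. She should then apply a test such as Poly-Enrich, which allows for how much sequence each gene was given.

**2. Why include the 10,000 when their targets are only guesses?**

Public resources miss a great many real connections, and the nearest gene is an informative guess. Excluding half her peaks would cost sensitivity and probably cancel what the links offer. Using distance for everything would also fall short, because some enhancers reach over nearby genes. The benefit comes from combining the two rules, although the resulting pairs are too uncertain to treat individually as proven.

**3. Should she enlarge the short enhancers to 1 kb to capture more peaks?**

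She should leave them as they are. Enlargement harms enrichment far more frequently than it helps, and a peak that just misses an enhancer already receives a gene by distance.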